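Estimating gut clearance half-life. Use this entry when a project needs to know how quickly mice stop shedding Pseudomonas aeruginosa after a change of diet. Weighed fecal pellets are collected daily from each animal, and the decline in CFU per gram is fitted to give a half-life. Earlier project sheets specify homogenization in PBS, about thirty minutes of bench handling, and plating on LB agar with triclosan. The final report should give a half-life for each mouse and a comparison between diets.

Settle the plating conditions before fitting anything. PBS exposure can prevent live P. aeruginosa from forming colonies on LB-triclosan. A constant proportional loss would leave the slope intact, but this loss appears to depend on plating density, which changes as shedding falls. It can therefore distort the half-life, and it also differs between strains.

1. Replace the triclosan plates with Vogel–Bonner minimal (VBM) agar without triclosan. This is the most important step, because VBM selects by metabolism and recovers PBS-exposed cells. If triclosan is required, use LB broth for all washing, homogenizing and diluting, and keep the work cool and brief to limit growth. The broth option needs validation in feces.
2. Test your choice, since the supporting evidence comes from one laboratory. Process three independent cultures of each strain in both PBS and LB, with your real timing and temperature. Plate on selective agar and plain LB, and use a combination whose count ratio is near one. A control that omits PBS cannot reveal the loss.
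3. Plate pellets from uninoculated mice, because background colonies would flatten the end of the curve.
4. Homogenize each weighed pellet in 1 mL, dilute serially by adding 20 µL to 180 µL, and plate several levels. Counts should fall about tenfold per step. If a crowded triclosan plate is followed by a nearly empty one, repeat on VBM.
5. Calculate CFU/g = colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams).
6. For each mouse, fit log10 CFU/g against days over the approximately linear decline. Half-life in days is 0.301 divided by the magnitude of the slope. Record empty plates as below detection, because zero has no logarithm.
7. Compare half-lives between diets, accounting for shared cages. Exclude older PBS-triclosan counts from the fit, since no single multiplier can repair them.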